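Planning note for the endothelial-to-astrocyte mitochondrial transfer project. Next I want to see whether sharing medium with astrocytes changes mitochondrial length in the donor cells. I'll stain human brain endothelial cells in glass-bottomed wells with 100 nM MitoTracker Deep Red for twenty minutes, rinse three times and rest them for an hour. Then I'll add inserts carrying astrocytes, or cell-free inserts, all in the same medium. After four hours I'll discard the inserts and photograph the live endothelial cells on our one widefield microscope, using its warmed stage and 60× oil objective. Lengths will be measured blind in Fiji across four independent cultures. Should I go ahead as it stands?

Let's start with the dye, since MitoTracker can leak from donor cells and label neighbours without any mitochondria moving. That would undermine a transfer assay, but here we discard the astrocytes and measure length in the cells we deliberately stained. Dye reaching the insert cannot be mistaken for our result.

Could staining itself change length? MitoTracker can perturb mitochondria, but 100 nM for twenty minutes is an ordinary loading, followed here by rinses and a rest, and both arms receive it. Uptake depends on membrane potential, yet we load before the astrocytes arrive, and Deep Red is reasonably well retained over these five hours. We therefore have little reason to expect a staining difference that masquerades as fragmentation.

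Next we ask whether the microscope can see the change. A 60× oil objective resolves roughly 0.3 µm in the far red, while mitochondrial tubules typically run to micrometres. Endothelial cells are flat enough for widefield imaging over much of their area. Crowding near the nucleus will merge some profiles, so our lengths describe the resolvable mitochondria, as is usual for this measurement. Imaging live on a warmed stage avoids fixation and cooling artefacts, and single photographs impose little light stress.

That leaves the comparison itself. Cell-free inserts in the same medium match the handling, including insert removal. Astrocytes may consume nutrients as well as secrete signals, but both are part of sharing medium, which is what we are asking about. Blinding protects the measurement, and the four independent cultures give us our replicates.

We have no remaining risk serious enough to alter the experiment, so we go ahead as it stands.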